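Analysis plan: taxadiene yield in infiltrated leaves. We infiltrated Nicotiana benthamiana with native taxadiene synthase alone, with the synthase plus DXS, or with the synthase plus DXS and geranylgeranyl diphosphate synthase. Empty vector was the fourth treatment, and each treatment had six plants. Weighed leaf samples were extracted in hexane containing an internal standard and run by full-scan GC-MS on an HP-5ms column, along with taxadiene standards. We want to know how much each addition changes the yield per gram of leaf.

An extracted-ion peak is the summed signal of everything that gives that ion at that retention time. Its area measures taxadiene as long as no other compound contributes appreciably.

In this plant, that condition can fail when HMG-CoA reductase (HMGR), especially its truncated form, is overexpressed. The enzyme raises a native compound that elutes about 0.1 minute before taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. The resulting false gain is exposed by extra ions at 218, 203, 175 and 147 and by leaves given HMGR without the synthase.

None of our treatments includes HMGR. Both added enzymes serve the plastid route that supplies the native synthase, so we will use ordinary peak integration with the existing groups.

1. We will identify taxadiene by matching its retention time and full spectrum to the standard, and confirm that empty-vector extracts lack the peak.
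2. We will integrate m/z 122 with the same baseline rules in every run, using 272 as the qualifier ion.
3. We will divide each area by the internal standard's area to correct for recovery and injection volume.
4. We will convert these ratios to taxadiene mass using the calibration curve, and rerun any sample above its range after suitable dilution.
5. We will divide by leaf mass and average repeat injections, giving one value per plant.
6. We will compare log yields among the three synthase groups by analysis of variance with Tukey's test, and report back-transformed fold changes with 95 percent confidence intervals.

A severalfold increase would be biologically reasonable with these enzymes. If the peak grows and passes the routine identity check, we will report it as a gain in taxadiene.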